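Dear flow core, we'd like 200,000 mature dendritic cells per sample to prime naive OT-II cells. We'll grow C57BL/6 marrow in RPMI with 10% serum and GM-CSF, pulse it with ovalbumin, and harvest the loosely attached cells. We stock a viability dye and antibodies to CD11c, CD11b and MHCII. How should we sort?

With any mixed culture, we first ask whether something else shares the wanted cells' markers, since its behaviour would be attributed to them. That happens when marrow is grown in FLT3L. Half the MHCII-high cDC2 gate can then be CD115+ CX3CR1+ precursors, which capture antigen well but prime poorly and have to be gated out.

You are using GM-CSF, however, and in those cultures the MHCII-high CD11b-intermediate gate holds almost nothing but mature dendritic cells. Your antibodies are enough. Bring the cells filtered and on ice, with the usual compensation controls. We'll gate live CD11c+ singlets and collect the MHCII-high CD11b-intermediate population into complete medium.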